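A spider kept for years in 95% ethanol at room temperature can still yield thousands of gene sequences from its RNA. Dehydration probably slows decay, and overlapping fragments suffice for assembly, so collecting fresh animals may be wasted effort.

Similarly, certain fragile sugar modifications survive protein electrophoresis and blotting. Antibodies against one sugar-bearing lipid, which might be expected to find nothing on such blots, reveal many bands in leukaemia extracts, probably because proteins carry similar sugars. In both cases, the small feature being detected outlasts the processing.

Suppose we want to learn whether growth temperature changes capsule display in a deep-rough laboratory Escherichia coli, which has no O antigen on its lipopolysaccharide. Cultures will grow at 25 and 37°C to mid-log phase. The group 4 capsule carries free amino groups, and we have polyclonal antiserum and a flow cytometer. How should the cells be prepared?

Here too we could avoid a harsh step to spare the target, although detection often needs less preserved than we imagine. The step is fixation, and polyclonal binding to a similar capsule survives it. Avoiding it may have a particular cost: live cells of a comparable deep-rough strain stain weakly and erratically, probably because they shed capsule, so a temperature effect could vanish in the scatter.

Fix before washing or staining, since formaldehyde probably secures the capsule through its amino groups. Pellet once, gently, resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, and agitate overnight at room temperature. Then wash and stain. Initially, compare live and fixed portions, keeping fixation if the signal becomes stronger and steadier while polymer-negative cells stay negative.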